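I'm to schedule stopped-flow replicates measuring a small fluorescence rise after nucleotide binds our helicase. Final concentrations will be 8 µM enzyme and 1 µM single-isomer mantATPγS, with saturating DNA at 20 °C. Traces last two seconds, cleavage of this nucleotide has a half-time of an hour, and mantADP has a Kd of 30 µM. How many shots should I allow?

Averaging helps only if the amplitude means what I think, and one detector adds together everything that brightens or dims. Opposite changes can erase each other. With a readily cleaved analog, I'd want a diphosphate Kd well below 8 µM, since departing product loses its extra fluorescence and could cancel my rise.

But that requires product. With a half-time of an hour, less than 0.1% of the nucleotide is cleaved in two seconds, so its weak affinity is irrelevant.

Ordinary replication will do. I'll keep this analog, start with six shots per condition, average more if the noise demands it, and repeat on three days.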